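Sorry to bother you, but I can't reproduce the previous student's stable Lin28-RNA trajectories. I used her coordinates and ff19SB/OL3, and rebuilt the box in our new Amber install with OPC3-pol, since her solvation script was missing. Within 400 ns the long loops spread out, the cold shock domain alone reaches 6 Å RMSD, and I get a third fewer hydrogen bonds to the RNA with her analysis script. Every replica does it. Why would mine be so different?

The water model is the likeliest reason. She probably used OPC, the recommended partner for ff19SB. OPC3-pol is a different, polarizable model. With ff19SB/OL3 it can disorganize an RNA-bound protein within hundreds of nanoseconds, starting at long loops, termini and metal sites, possibly by changing the protein-water balance. That fits your spreading loops, loosened domain and lost RNA contacts, so return to fixed-charge water. I would check these in order.

1. Identify her water from any surviving topology, leap.log or unstripped trajectory. Four sites per water, one massless, would be consistent with OPC. Rebuild to match, or use leaprc.water.opc and OPCBOX with matching ions if nothing survives.

2. Check the zinc knuckles, if your construct includes them, since their setup may have vanished with her script. Each zinc should keep three deprotonated cysteines and a neutral histidine bound. Use ZAFF or restraints, since free zinc can escape even in OPC, although this alone would hardly explain the cold shock domain.

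3. Compare salt, histidine states, box size and equilibration. Her mdout files record the run settings. Without records, use 150 mM KCl, 12 to 15 Å of padding and gradual restraint release.

The quickest test is three 400 ns replicas with only the water and its ion parameters changed. If the domain core stays within about 2 to 3 Å and the hydrogen bonds persist, you have your answer. Otherwise, run her original topology and restart file, if available, in the new install to separate preparation from software.

For longer runs, keep monitoring RNA contacts and compare with ff14SB/OL3 in SPC/E, since OPC itself may loosen some interfaces over microseconds.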